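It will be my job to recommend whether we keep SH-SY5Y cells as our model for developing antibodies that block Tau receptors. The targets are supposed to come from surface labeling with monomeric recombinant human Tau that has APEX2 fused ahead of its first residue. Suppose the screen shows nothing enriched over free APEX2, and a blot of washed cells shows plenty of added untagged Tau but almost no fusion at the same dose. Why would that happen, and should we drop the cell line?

Retention of untagged Tau would tell me that the cells have binding sites. The failure would lie with the bait, and it would fit a known effect: APEX2 on Tau's N-terminus can abolish binding to this line, even though the heparin-binding repeats are far away in sequence. A bait lost in the washes can't identify antibody targets.

I can't say why it happens. Perhaps the enzyme hides a membrane-binding region near that end, or perhaps it changes Tau's overall shape. The protein preparation could also be defective. I therefore shouldn't use this result to argue that our antibodies ought to target Tau's N-terminus.

All three possibilities leave me with the same next move. I'd check the old protein's integrity and make the C-terminal fusion, which binds these cells efficiently and dose-dependently. Then I'd compare it with untagged Tau and free APEX2 at around 200 nM for 30 minutes at 4 °C, washing cold and blotting against inputs and untreated cells.

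My recommendation would be to keep the line, set aside the empty screen, and repeat it once the new bait binds like untagged Tau and above free enzyme.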